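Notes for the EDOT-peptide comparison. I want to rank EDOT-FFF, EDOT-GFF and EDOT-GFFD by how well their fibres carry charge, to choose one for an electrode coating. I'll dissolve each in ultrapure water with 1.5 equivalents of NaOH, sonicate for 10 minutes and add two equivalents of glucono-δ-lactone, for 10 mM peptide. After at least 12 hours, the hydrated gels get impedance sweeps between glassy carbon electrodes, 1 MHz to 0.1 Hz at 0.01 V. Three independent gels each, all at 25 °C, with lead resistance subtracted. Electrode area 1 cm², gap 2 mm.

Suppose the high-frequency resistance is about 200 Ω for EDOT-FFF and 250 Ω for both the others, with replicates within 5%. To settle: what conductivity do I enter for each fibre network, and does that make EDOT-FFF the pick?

Enter no conductivity for the fibre networks, and don't pick EDOT-FFF on this evidence. The values I can record are for the whole gels: σ = L/(RA) gives 1.0 mS/cm for EDOT-FFF and 0.8 mS/cm for the other two.

High-frequency resistance includes conduction by dissolved ions, so how much could my reagents contribute? Each gel contains 15 mM sodium, balanced mostly by gluconate from the 20 mM lactone. Sodium gluconate has a molar conductivity of roughly 70 S cm²/mol, giving about 1 mS/cm, or 200 Ω in this cell. The salt alone can account for essentially the entire signal. Unpolymerised, undoped EDOT groups should carry very little electronic current by comparison.

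Using the same recipe doesn't rescue the ranking. The peptides can differ in final pH, sodium binding and obstruction of ion movement, which could plausibly produce a 20% gap. Tight replicates only show that the gap is reproducible.

I'll measure liquid separated from each gel and a peptide-free sodium gluconate blank at matched sodium and pH, although subtracting such similar values won't reliably isolate a small fibre contribution. To look for electronic transport, I'll apply a small DC bias, below the onset of electrode reactions, and check for a steady current above the blank that scales inversely with gap. Washed, dried films on interdigitated electrodes at low humidity will provide a cross-check. The coating choice waits for those measurements.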